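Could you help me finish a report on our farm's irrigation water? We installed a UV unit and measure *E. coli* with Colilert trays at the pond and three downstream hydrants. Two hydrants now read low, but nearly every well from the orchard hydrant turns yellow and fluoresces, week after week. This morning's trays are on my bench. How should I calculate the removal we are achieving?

First establish what grew. Other bacteria colonizing one hydrant can repeatedly mimic *E. coli* even when the pond's positives are real, and dilution cannot distinguish them.

Keep every tray. Have a BSL-2 laboratory test randomly selected large and small positive wells from each by species-specific PCR. If all confirm, report the most probable number and how many were tested. Otherwise, test the rest and recalculate from confirmed wells, or report the tray as unquantifiable. Never scale the estimate by the percentage confirmed. Calculate removal only from confirmed counts, resampling where trays are gone.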